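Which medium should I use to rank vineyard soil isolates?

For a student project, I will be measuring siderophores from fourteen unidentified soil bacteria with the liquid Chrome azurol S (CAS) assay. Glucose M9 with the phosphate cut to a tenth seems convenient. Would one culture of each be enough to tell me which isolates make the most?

Best answer: No, because good producers can look negative on any one carbon source. Run separate 20 mM glucose and 30 mM succinate cultures without added iron, plus another substrate if possible. Start with full phosphate (about 70 mM), since a rhodococcus can forfeit up to two-thirds of its output at one-tenth.

Assay on days 3, 5 and 9, first diluting both supernatant and medium blank fivefold in water. Calibrate (blank − sample)/blank at 630 nm against desferrioxamine B in similarly diluted medium, and correct for dilution. Order your isolates by the highest titer each reaches.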